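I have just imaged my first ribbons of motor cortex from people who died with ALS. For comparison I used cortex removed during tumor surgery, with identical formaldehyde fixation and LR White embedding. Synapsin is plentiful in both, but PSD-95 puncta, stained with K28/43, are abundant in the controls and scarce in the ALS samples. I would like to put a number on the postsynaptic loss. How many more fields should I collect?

Hold off on more fields and restain with K28/77. Your ALS samples are also your only autopsy samples, and K28/43 can fail almost completely in embedded autopsy cortex while labeling surgical cortex normally. Its siblings still find PSD-95 in such material, so an empty channel need not mean missing synapses.

Keep the processing unchanged. Run dilution series of K28/77, K28/74 and K28/37 on consecutive 70 nm sections from several people in each group, adding synapsin and an independent PSD-95 antibody. Disregard lipofuscin, and look for puncta that persist across sections, adjoin synapsin and spare nuclei. With synapses defined by the reference marker, calculate each clone's synapses per unit volume and synapses divided by total puncta. Apply the best overall performer to both groups, then repeat any decrease with the runner-up.

Obtain autopsy controls as well. Support for these replacements is only qualitative, with no assurance that they reach surgical densities and no correction factor to apply. Controls with a similar postmortem history will help separate disease from tissue handling.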